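To find out how many bacteria a light-driven coating kills, people count the survivors in the surrounding liquid. I've been reading why uncoated plastic makes a misleading blank. Its rough surface can remove many cells, probably because they stick, whereas the coated surface removes few until lit. Subtracting the blank erases real killing.

What I take from this is that omitting the active ingredient can leave something with a different route to the same result.

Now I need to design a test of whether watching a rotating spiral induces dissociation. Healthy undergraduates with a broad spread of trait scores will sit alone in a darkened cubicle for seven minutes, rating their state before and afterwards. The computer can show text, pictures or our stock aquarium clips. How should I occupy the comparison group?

My instinct is to take away the spiral and show fish, but that could be my uncoated plastic. Quiet, immersed watching may produce detachment without any spiral, and I'd subtract it and call my induction feeble. Unlike the coating, the spiral has no dark condition that I can trust, since even a stationary one invites staring.

Nature videos, watched passively and alone in dim light, are known to increase depersonalization/derealization (DPDR) at average and high trait levels. For aquarium clips that's only a suspicion, but a close one. Factual reading seems the better choice, although it can raise absorption.

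So controls will read popular art history for seven minutes, on the same monitor in the same darkness. I'll measure traits on another day and keep DPDR and absorption scores separate. A pilot with both article and aquarium should show whether the fish raise DPDR, and whether readers stay near baseline.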